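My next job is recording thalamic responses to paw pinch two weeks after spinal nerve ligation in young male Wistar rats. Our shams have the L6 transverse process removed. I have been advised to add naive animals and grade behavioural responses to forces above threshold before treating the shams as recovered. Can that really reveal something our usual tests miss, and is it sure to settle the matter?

Yes, it can. Graded responses reveal operated-side hyperalgesia in at least some such shams when threshold and weight bearing detect nothing. Whether mine have it needs testing, because labs get different answers, and a noisy comparison may settle nothing.

I'll compare signed changes from baseline against age-matched naive rats, scoring coded videos with backs concealed. Recovery on this measure needs high ligated scores and a sham-minus-naive confidence interval entirely below a margin drawn from naive repeatability. Short of that, I'll record pinch responses from both control groups.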